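Slowness and failure look the same to someone who stops watching too soon. Today I read about prion-infected brain slices from ordinary mice, which degenerate on roughly the living animal's timetable. An endpoint adapted from faster, engineered slices arrives before any neurons are measurably lost, leaving a protective drug nothing to prevent.

Then I read that certain proteins reveal their binding to oxidised heme only after hours, perhaps because they favour the reduced form. A quick absorbance scan dismisses a real binder. The biology is unrelated, but each measurement borrows its deadline from something speedier.

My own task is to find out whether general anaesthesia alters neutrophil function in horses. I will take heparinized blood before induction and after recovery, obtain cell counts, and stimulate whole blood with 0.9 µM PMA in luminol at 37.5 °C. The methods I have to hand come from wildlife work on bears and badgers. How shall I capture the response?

I would be letting familiar species decide when an unfamiliar one has finished, which shortchanges whichever is slower. The wildlife methods are my engineered slices, and horse blood is my sluggish binder. A brief recording would miss much of the output, and a burst postponed by anaesthesia would appear diminished. A reducing agent hastens the heme signal, but I have no established equivalent, so I must wait.

The analogies can't tell me how long. What little is known about horses places their maximum around 50–60 minutes in this mixture, without explanation, versus 10–15 for bears and badgers. I will log the light every 5 minutes for at least an hour and a half. I will pilot samples from both before and after anaesthesia, and add time if either set peaks in its final readings.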